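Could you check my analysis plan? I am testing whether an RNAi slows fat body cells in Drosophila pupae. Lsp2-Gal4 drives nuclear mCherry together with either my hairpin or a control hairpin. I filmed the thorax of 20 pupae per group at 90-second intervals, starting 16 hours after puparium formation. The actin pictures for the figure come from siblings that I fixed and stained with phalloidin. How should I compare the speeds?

You can compare the two groups directly. Extra work is needed when the moving cells express an actin reporter, because the label can change their speed. With this driver and cell type, Utrophin-GFP slows cells and visibly distorts actin, while GMA-GFP alters speed without those warning signs. LifeAct-GFP has no significant effect on speed, which makes it the choice for live actin imaging. Your phalloidin went onto fixed siblings, so it cannot have affected the movies, and you need no reporter control.

Track the nuclei in Z projections, correct any wrong links, and keep tracks lasting at least 90 minutes. Divide each path length by its duration, then average the cells within each pupa. Report the effect as mean RNAi speed divided by mean control speed, minus one, with a confidence interval that treats pupae as the replicates.

Both groups already share a body region and frame interval, so their speeds are comparable. Put the phalloidin images beside the speed plot and state in the legend that they show fixed siblings.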